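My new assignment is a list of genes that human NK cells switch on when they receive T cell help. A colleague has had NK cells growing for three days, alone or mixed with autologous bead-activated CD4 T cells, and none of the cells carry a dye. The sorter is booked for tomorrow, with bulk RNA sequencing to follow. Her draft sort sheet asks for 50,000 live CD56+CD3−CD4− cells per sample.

That sheet could flatten my gene list. NK cells can acquire CD3 and dim CD4 through T cell contact, so it probably discards the helped ones. In both conditions I will instead sort live CD56+ singlets carrying NKp46 or CD16, rejecting only events whose CD3 or CD4 matches the T cells in that well. This gate and the expression bias are reasoned rather than proven, so I will collect some CD3-dim cells separately, confirm by microscopy that they are single, and check that CD5, CD4 and CD40LG transcripts are far below T cell levels.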